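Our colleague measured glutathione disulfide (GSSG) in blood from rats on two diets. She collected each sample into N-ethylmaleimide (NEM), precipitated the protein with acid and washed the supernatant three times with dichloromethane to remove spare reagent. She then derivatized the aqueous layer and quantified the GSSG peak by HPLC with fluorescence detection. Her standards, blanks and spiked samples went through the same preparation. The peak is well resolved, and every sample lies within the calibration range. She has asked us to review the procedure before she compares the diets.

The procedure is suitable, and she should keep it.

A dichloromethane wash deserves attention when GSSG is measured by glutathione reductase cycling and the extract makes up much of the reaction. Solvent that stays dissolved in the aqueous layer probably inhibits the enzyme, and about half the rate is lost. In that setting, three extractions with five volumes of 1-octanol remove the NEM while preserving nearly all the activity.

Her measurement, however, is the area of a chromatographic peak. No reductase takes part in producing it, so that inhibition cannot occur. Changing solvent would mean revalidating her preparation for no expected gain. She can finish the analysis in the usual way.

1. Inspect the processed blank at the retention time of GSSG, and confirm that no reagent peak interferes.
2. Integrate standards and samples with the same settings, checking the baselines by eye.
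3. Fit peak area against concentration for the processed standards, and examine the residuals, especially at the low end.
4. Calculate each concentration as (peak area − intercept) / slope.
5. Multiply by any dilution that the blood underwent and the standards did not. Steps shared by both are already covered by the calibration. If she wants results per gram of hemoglobin, she should divide by the hemoglobin concentration of the same blood.
6. Calculate spike recovery as 100 × (spiked result − unspiked result) / concentration added. Check this and the agreement between replicates against the laboratory's usual limits.
7. Average the technical replicates to give one value per rat, then report the difference between diets with its confidence interval.

Her methods section should state how quickly the blood met the NEM, because reduced glutathione that oxidizes during handling inflates GSSG with any detector. Provided the routine checks pass, the concentrations can be reported as calculated, with no correction for the solvent.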